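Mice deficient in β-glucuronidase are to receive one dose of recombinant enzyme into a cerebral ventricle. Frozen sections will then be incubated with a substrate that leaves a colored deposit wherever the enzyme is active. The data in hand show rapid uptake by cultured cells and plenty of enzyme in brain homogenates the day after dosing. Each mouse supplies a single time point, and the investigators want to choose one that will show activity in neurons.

The usual approach is to collect as soon as homogenates are positive, but this counts enzyme that has entered no neuron. Write the bulk signal as B = F + V + N, where F is extracellular enzyme, V is enzyme in vascular and other non-neuronal cells, and N is neuronal enzyme. Neurons stain only when N passes a detection threshold, so B can be large while they remain blank.

Arrival therefore sets the earliest useful time. For β-galactosidase in mice, staining is mainly perivascular through 24 hours and shows in hippocampal neurons at about 48.

Decay sets the latest useful time. First-order loss with half-life H leaves a fraction 2^(−t/H) after time t. If H is nine days, as for β-galactosidase in fibroblasts, two days cost about 14%. Sampling one day early can cost the entire neuronal signal.

It follows that you should collect at 48 hours or later, score neurons apart from vessels, and answer vessel-only staining with a longer wait. The timing is thinly supported and borrowed from another enzyme, so pilot β-glucuronidase at 48, 72 and 96 hours.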